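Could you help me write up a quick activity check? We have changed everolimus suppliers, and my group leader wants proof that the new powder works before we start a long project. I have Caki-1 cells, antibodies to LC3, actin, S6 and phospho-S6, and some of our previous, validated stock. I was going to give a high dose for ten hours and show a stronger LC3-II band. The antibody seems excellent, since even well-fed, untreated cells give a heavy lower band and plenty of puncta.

Find out what the validated stock does at ten hours, and require the new powder to match it, even if the band gets weaker. Your heavy baseline may reflect rapid autophagy. In such cells, mTOR inhibition can remove autophagosomes faster than it adds them. Support for this comes only from high-dose temsirolimus in one line, so your direction needs testing.

1. Give subconfluent cultures vehicle, old stock or new stock, each with and without 40 µM chloroquine, in identical medium. Check survival.
2. Measure LC3-II/actin and the share of cells exceeding 20 puncta, counting 200 or more after methanol fixation.
3. Read phospho-S6/total S6 without chloroquine, which can partly restore phosphorylation.
4. Define an acceptable treated/vehicle range from at least three separate old-stock experiments.
5. If the old stock depletes LC3, accept the powder when both readouts drop into that range, chloroquine blocks the drop, and S6 phosphorylation is lost. Otherwise hold it and retest.

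Repeat any experiment in which the old stock fails or chloroquine alone builds up no LC3. Matching at a saturating dose shows activity, but does not establish equal potency.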